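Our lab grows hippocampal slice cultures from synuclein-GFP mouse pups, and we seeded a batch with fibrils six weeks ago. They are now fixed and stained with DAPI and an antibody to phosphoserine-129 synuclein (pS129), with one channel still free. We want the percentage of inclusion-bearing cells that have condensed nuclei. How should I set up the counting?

Mark inclusions by their bright, compact or flame-shaped GFP with pS129 switched off, using unseeded slices to set thresholds. Only then record nuclear condensation and pS129, keeping every marked cell in the denominator. In intact mice, the few pS129-negative inclusions often belong to dying cells, so demanding both signals undercounts death. Slices may differ, so compare condensation in your negatives and positives.

Give the spare channel to GFAP and report astrocytes separately. They can far outlive neurons with inclusions and dominate late counts, hiding neuronal loss.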